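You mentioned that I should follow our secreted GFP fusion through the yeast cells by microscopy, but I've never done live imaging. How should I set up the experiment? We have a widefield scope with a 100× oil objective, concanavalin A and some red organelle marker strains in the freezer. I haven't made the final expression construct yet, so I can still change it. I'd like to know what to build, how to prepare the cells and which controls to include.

Build it with monomeric superfolder GFP, which folds much better in the ER than EGFP. Keep your intended leader, then your protein, a short flexible linker and GFP, with no retention signal. Integrate a single copy for even expression, ideally under your production promoter. If the leader is still open, start with the Ost1 signal alone, which drives cotranslational import and stops GFP folding in the cytosol. This GFP then doesn't need the alpha-factor pro region, which in S. cerevisiae can lower secretion by increasing loss to the vacuole through the receptor Vps10. Your fusion may behave differently, so compare Ost1 alone, Ost1 plus pro region and the complete alpha-factor leader for secreted yield and product size.

Transform it into your ER, Golgi and vacuole marker strains, such as Sec63, Sec7 and Vph1 if you have them. Include untagged cells for autofluorescence, each colour alone for bleed-through, and secreted GFP without your protein as the benchmark. A sec18-1 strain shifted to 37 °C for 30 to 60 minutes makes a useful retention control.

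Grow cells to OD600 0.4 to 0.8 in synthetic medium, since YPD fluoresces, with extra adenine for ade2 strains. Coat a number 1.5 glass-bottom dish with 1 to 2 mg/mL concanavalin A for 15 minutes, rinse and dry. Let cells settle for 10 minutes, wash off loose ones, and add 1 to 2 mL of medium.

Focus in transmitted light to limit bleaching. Start with low illumination, 100 to 300 ms exposures and stacks at 0.3 µm steps through about 5 µm, keeping settings identical between samples. Take snapshots first, covering about 100 cells from each of three transformants. For kinetics, add 100 µg/mL cycloheximide and image every 5 minutes for an hour, using a fresh field at the end to check for bleaching.

Diffuse cytosolic signal means failed import. Rings around the nucleus and beneath the cell surface mean ER, moving puncta suggest Golgi or endosomes, and a filled vacuole suggests diversion for degradation, which you can test in a vps10 mutant. Dim cells may simply be secreting well, because transit takes minutes and GFP matures slowly. So blot cells and medium with anti-GFP alongside, which also reveals whether you're watching intact fusion or free GFP. Buffer the medium to about pH 6.5, since acid quenches GFP outside the cell.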